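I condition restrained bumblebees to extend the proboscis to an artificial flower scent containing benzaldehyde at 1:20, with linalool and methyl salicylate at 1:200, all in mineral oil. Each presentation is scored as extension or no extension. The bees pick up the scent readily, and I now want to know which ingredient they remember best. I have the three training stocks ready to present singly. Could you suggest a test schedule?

Make weaker stocks first. Test all three ingredients at 1:2000, tenfold below your weakest training concentration, as well as at 1:200 and 1:20. At training strength, even a poorly remembered odour can trigger extension, so unequal memories may earn identical scores.

The tenfold guide rests on limited honeybee work using hexane, so pilot it with your bees and oil. Dilute further if everything matches the blend, and try an intermediate level if all responses vanish. Check that separate bees can learn and discriminate each ingredient at the lowest level, or you could mistake poor detection for poor memory.

Train at least 30 bees. Present the ingredients unrewarded, weakest dilution first, randomising their order within each level. Between tests, reward the blend for 0.5–1 second to maintain responding without satiation. Analyse bees that keep responding to the blend, and report exclusions.

Run Cochran's Q, then McNemar tests against the blend at 0.05/9, and give the proportions. The best remembered ingredient should hold its response at 1:2000 while the others fall away.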